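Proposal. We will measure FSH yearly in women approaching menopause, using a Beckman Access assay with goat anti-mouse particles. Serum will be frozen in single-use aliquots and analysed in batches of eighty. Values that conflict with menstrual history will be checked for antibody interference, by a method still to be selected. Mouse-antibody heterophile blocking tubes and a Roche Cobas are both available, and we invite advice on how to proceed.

Review. Repeated thawing would be the standard objection, but single-use aliquots remove it.

My concern is that one candidate check adds material with an affinity partner inside the assay. A treatment of that kind may shift the signal by itself, and the shift is easily read as a successful correction.

Here the anti-mouse particles could take up the blocking antibodies. If that raised FSH, women would be classed as further through the transition than they are.

Evidence for Beckman hormones other than LH is thin, so this remains a suspicion. For LH, however, the tubes cause spurious 2- to 40-fold increases in a substantial minority of sera, probably by this route, while most sera, and the Roche results, scarcely change.

Please specify untreated serum on the Cobas as the first check, allowing for platform bias. Admit the tubes only after comparing treated and untreated aliquots on both systems, including several interference-free controls. Examine each pair for changes exceeding about 2.8 times the replicate CV. Any rise unique to Beckman should be recorded as a probable artifact and kept out of the FSH dataset.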